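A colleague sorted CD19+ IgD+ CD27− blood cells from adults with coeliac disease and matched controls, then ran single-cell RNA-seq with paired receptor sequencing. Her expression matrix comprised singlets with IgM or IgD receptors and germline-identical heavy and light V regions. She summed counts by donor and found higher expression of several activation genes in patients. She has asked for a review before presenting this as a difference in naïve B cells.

The natural first move is to accept the donor-level comparison as a naïve cell result, and here that reading is sound.

It becomes doubtful when surface phenotype is the only evidence of identity. Memory cells can occupy nearly a third of a computational CITE-seq naïve gate, in proportions that change with disease. Fluorescence-sorted fractions seem far cleaner, and the gap is unexplained. Another pass through the cytometer cannot settle the matter, whereas receptor mutations provide independent evidence.

Her matrix, however, contains only cells with unmutated, unswitched receptors. Any mutated memory cells that reached the collection tube contributed nothing to the comparison, so an excess of them in patients cannot explain it.

She has no reason to sort again with CD20, CD21 and CD24 restrictions. These reduce yield, have been evaluated only computationally, and do not remove confounding by disease.

She should present the analysis as it stands, stating her inclusion criteria. Because reported purities are inconsistent between laboratories, she should check and quote her own retained fraction for each donor.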